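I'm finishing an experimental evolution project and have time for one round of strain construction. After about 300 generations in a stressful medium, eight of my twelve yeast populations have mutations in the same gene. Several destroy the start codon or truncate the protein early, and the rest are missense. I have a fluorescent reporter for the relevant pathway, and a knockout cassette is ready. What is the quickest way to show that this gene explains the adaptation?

Spend that round introducing several exact evolved mutations into the ancestor's own copy of the gene, including one missense and one apparent null. Give the control any marker you add. Mutations that look ruinous need not act like a knockout, which could match their reporter signal yet grow worse than the ancestor under selection. Plate tenfold dilutions of the ancestor, edited strains and evolved clones on your actual selection medium and without stress. An edit that matches its evolved clone is sufficient. Include a knockout if convenient, but do not abandon the gene if it proves sensitive.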